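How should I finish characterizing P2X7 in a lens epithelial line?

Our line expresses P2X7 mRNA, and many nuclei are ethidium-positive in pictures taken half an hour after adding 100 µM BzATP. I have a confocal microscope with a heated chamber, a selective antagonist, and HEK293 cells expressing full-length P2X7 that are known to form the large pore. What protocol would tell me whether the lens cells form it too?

Add a larger dye and record when uptake begins. The canonical pore passes cations up to roughly 900 Da, but ethidium can also enter cells with more restricted permeability. Your line could equal the HEK293 control in ethidium-positive fraction and still exclude bigger molecules.

1. Prepare parallel wells for ethidium bromide (394 Da) and TO-PRO-3 (671 Da, both masses as salts). For each dye and cell type, include vehicle, BzATP, and BzATP plus antagonist.
2. Verify receptor activation. The calcium response should require extracellular calcium and shrink with the antagonist.
3. Acquire frames every few seconds for at least 20 minutes at 37°C with controlled pH. Excite ethidium at 543 nm and collect near 605 nm. For TO-PRO-3, use 633 and 661 nm.
4. Set each dye's threshold at its vehicle mean plus three standard deviations. Omit shedding cells, which can stain without pores. Compare both percentage positive and time to first uptake, because late starters can catch up by the endpoint.
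5. Watch for blebbing, then measure caspase-3 activation and viability at about 20 hours, since cell death often follows sustained pore opening.

The TO-PRO-3 result matters most. Antagonist-sensitive uptake of both dyes supports a canonical pore. If your cells admit only ethidium while the control admits both, describe them as ethidium-permeable with no detectable large pore under these conditions, and try longer or stronger stimulation to check for slow entry. If the control also excludes TO-PRO-3, fix the assay first.

Should the dyes disagree, look for truncated receptors using splice-junction PCR and an antibody that does not need the C-terminus. Repeat in differentiated cultures too, as permeability may change.

Evidence for this mismatch is narrow, its link to truncation is correlational, and ethidium's entry route is unsettled. The dyes also differ in charge, so avoid quoting an exact size cutoff.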